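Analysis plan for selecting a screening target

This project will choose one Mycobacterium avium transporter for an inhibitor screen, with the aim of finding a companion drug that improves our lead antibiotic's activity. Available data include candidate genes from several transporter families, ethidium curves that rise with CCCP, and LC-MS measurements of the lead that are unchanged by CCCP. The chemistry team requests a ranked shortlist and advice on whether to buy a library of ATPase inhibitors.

The purchase will await genetic testing. Limited evidence shows that CCCP can raise ethidium while missing drug efflux linked to a proton-driven family, so the null will not favor ATP-driven targets.

We will knock down each candidate and fix half of each culture for one hour in 4% paraformaldehyde. Depleted-to-undepleted drug accumulation ratios will be calculated separately for live and fixed replicates. Top ranking requires a ratio above one only in live cells, reversed by active but not similarly expressed inactive protein. Increases in both will be flagged as possible envelope defects.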